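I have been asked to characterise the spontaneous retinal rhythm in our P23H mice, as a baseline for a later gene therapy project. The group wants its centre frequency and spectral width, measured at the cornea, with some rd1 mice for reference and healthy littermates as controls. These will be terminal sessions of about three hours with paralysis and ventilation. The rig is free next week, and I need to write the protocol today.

My instinct is urethane, since one dose would last the session. But I am measuring the timing of a circuit of bipolar and AII amacrine cells, so I must first ask what the drug does to it. In rd1, urethane gives a tall peak at 7-8 Hz, only about 1 Hz wide. Ketamine/xylazine gives 10-15 Hz, consistent with isolated retina, and a width near 5 Hz, even with paralysis and ventilation. I could easily mistake the prettier spectrum for the truer one.

I will therefore give everyone ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally. NMDA blockade spares the rhythm in isolated retina, which is reassuring. Diazepam nearly abolishes it, so benzodiazepines are out, and I distrust isoflurane and barbiturates because they also enhance GABA-A signalling.

Induction lasts about an hour, so I need earlier 10% ketamine top-ups, scheduled first in unparalysed mice. Pancuronium, at 0.4 mg/kg intraperitoneally, comes only after surgical anaesthesia and ventilation are established. I will watch heart rate continuously and supplement at any sign of arousal.

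The P23H rhythm should lie near 5 Hz, close to breathing artefacts. I will gradually lower ventilation to 60 breaths per minute on pure oxygen, monitoring gas exchange. With the head fixed and whiskers taped back, I will record in darkness at 0.1-500 Hz, sampling at 2 kHz.

Next I will filter five-second epochs at 1-45 Hz, reject artefacts and average spectra per eye. Fitting log power as an aperiodic background plus Gaussians gives the centre as the mean and the width as 2.355 standard deviations. The peak must be absent in littermates and independent of breathing and heartbeat.

The anaesthetic evidence is slim and comes from rd1, so I cannot convert urethane values for P23H or claim awake ones. If my rd1 references look slow and sharp, I will check the drugs first.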